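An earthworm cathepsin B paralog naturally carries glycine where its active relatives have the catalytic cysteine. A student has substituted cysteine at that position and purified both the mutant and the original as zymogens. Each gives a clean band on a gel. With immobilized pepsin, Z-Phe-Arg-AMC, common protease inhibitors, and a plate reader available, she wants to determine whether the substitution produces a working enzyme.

The usual first test demands inhibition by E-64. Consider, however, what generates the signal:

Slope = background + rate per enzyme × surviving mature enzyme.

Inhibition additionally requires E-64 binding, which the paralog's other substitutions may weaken. Subtracting the inhibited slope can therefore discard real activity. An identically processed, intact parent supplies only background, so:

Rescued activity = mutant slope − parent slope.

Self-digestion can quickly shrink the surviving pool, so activate briefly and assay immediately. Accept a reproducible difference that grows with processing and concentration, provided the parent and a pepsin-only mock match the blank.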